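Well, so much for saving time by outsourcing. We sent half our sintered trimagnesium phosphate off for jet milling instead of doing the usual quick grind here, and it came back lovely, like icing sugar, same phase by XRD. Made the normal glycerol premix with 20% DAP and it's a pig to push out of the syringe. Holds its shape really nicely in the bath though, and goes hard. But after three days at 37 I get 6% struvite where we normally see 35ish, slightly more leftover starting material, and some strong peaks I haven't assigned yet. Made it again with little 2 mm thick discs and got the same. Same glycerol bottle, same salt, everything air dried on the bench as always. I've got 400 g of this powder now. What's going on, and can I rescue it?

My best bet is that the finer powder is making dittmarite, which needs one crystal water to struvite's six. Your paste only gets water as it replaces the glycerol, and fines probably restrict entry through narrower pores and a quickly hardened skin. Even 2 mm discs can be starved this way. The extra surface also explains the stiff paste and good cohesion. Less bound water raises the weight percentage of leftover powder, so conversion may hardly have changed. The powder is very probably rescuable.

Check your existing scans first. With copper radiation, dittmarite has a very strong line near 10.1° 2θ. Refit with it included, allowing for preferred orientation, because your percentages are unreliable while strong peaks remain unassigned. If it doesn't fit, try newberyite, which would suggest ammonium loss or low pH and call for a DAP setting bath. Then try schertelite, an intermediate that should convert with longer soaking. Scan one piece damp too, to see whether the phase forms in the bath or on drying.

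I'd rescue it by blending. Try 10, 25 and 50% jet milled powder in your usual grind, alongside both unblended controls, keeping DAP and glycerol fixed. Compare extrusion force, then phases and wet strength at three and seven days, since longer soaking may convert some dittmarite. About 25% may inject better than your original because fines fill the gaps between coarse grains. Fines still cost struvite, so choose the lowest fraction that handles well.

To use it up faster, coarsen it. Try 10 g at 900 to 1000 °C for an hour or two, then grind lightly. The surest fallback is to compact it, repeat your normal sinter and give it the usual quick grind. Extra glycerol would ease injection but probably won't restore the struvite.

Before reheating the lot, test the wet strength of what you've already made. Dittmarite cements can be strong, so if you don't specifically need struvite it may be useful, provided it survives a few weeks' soaking without swelling or cracking from further hydration.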